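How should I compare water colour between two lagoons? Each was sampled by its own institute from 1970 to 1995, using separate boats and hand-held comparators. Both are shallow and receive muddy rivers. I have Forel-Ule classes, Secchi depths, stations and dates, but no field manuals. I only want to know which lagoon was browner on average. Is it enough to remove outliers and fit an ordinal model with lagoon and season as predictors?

Not yet, because the institutes may have used different portions of the scale. It consists of the Forel set (1-11, blue to green) and the Ule set (12-21, yellowish to brown). A team lacking Ule would enter brown water as 11 or lower, or skip it, making the other lagoon look browner. Acquiring Ule later would mimic browning over time. Range checks cannot detect this, and your outlier filter might discard the rare correct readings, so do the following first.

1. Check whether either institute numbered its Ule set separately, and convert if so. Then mark anything outside 1-21 as missing.
2. Plot yearly class counts for each institute, pooling its stations. List each year's maximum and its proportions of blanks, 11s and values of 12 upwards.
3. Do the same for turbid samples. A Secchi depth of 2 m or less is only a starting point, so tune it to where Ule classes are common in full-scale years.
4. Calculate each year's expected Ule count as n × p. Here n counts its turbid samples, and p is the fraction of comparable full-scale samples reaching 12. Finding almost none when you expect many indicates a probable cap, even without manuals. Excess 11s or blanks reinforce this. Choose comparable samples carefully, because a green bloom can be turbid yet stay below 12.
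5. Identify when each institute began reporting Ule classes consistently. One early appearance could reflect occasional use.
6. Discard capped periods whole, since deleting just turbid rows tilts them towards clear water. Fit your model to years when both teams used the full scale. If too few overlap, compare Secchi depth, noting that whole-metre readings blur differences in murky water.

Finally, compare earlier and later colours at matched station, season and Secchi depth. A ceiling lifting across one institute's stations with transparency unchanged suggests equipment. Experience with this bias is limited and its size is unmeasured, so report your answer with and without exclusion.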